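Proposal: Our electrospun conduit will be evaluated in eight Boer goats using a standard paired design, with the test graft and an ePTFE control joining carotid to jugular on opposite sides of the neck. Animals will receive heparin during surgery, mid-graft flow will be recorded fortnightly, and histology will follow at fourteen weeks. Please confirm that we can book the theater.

Review: The economy of this design comes from using the animal's spare as your control. An injury that is harmless while a spare exists can be lethal once that is injured too.

Each of your grafts can stenose the vein it empties into, leaving the head dependent on collaterals of unknown capacity. Mid-graft flow could look acceptable throughout, so your first warning might be a goat pressing its head against the wall. You would lose both the animal and its late histology.

Please hold the booking. About four weeks can be enough for both jugulars to narrow and the brain to swell, and either material can contribute. The evidence across groups is inconsistent, so find out what your animals do by imaging both outflow veins weekly.

I recommend one graft each, with the opposite jugular left alone: four goats per material, two left and two right. That supports feasibility only, so add animals to compare patency. The change should preserve drainage, though it is not a proven remedy. Specify that bilateral narrowing is primarily a brain hazard and triggers prompt veterinary review, even in a bright animal.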